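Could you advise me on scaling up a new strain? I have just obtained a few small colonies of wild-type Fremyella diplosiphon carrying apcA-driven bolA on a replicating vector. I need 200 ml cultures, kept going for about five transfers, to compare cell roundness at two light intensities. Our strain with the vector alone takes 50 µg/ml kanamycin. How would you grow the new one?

Most people would try 50 µg/ml, then perhaps 10, and probably lose both cultures. Stronger selection seems to favor more plasmid copies, making BolA lethal. Go straight to 3.5 µg/ml, regard that as your likely upper limit, and keep a second flask near 2. Don't trust a good first flask at a higher dose, because early growth can mislead you by roughly fourfold. Before scaling up, subculture several times, spinning down a sample each time. Keep a dose at which growth continues and the supernatant never turns blue or pink from lysis.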